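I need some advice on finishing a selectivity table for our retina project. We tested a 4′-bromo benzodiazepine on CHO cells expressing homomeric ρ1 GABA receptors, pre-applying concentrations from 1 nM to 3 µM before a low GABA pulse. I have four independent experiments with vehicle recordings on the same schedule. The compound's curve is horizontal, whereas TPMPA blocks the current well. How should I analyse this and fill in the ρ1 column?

Most people would normalise to GABA alone, correct for vehicle drift and enter "no detectable modulation", and here that is right. On receptors with a classical benzodiazepine site, I would first request a full curve in flumazenil, because a 4′-halogenated compound can potentiate there and conceal inhibition elsewhere. Your ρ1 homomers have no α–γ interface and therefore lack that site, so this concealment cannot occur. Calculate the usual corrected ratios and their confidence intervals, then complete the ρ1 entry, stating the GABA level and concentration range tested.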